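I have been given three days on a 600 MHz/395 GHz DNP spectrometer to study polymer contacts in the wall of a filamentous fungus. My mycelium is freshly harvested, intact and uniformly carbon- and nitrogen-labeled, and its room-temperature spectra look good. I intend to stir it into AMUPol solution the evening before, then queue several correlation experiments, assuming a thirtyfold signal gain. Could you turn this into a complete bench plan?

Replace the stirring with 10–15 minutes of grinding in the radical solution. Mycelium that is merely mixed may show no gain at all, even overnight. Its tightly packed, partly hydrophobic wall seems to keep the radical away without mechanical help. Losing a factor of 30 in signal costs a factor of 900 in time, so an hour's experiment would take over a month.

1. Wash the mycelium thoroughly and leave it moist. Fresh cells might reduce the radical, so keep them cold as well.
2. Make up 10 mM AMUPol on the day, using d8-glycerol, D2O and H2O at 60:30:10 by volume.
3. Put about 5 mg of mycelium in a small chilled mortar with 50 µL of the solution.
4. Grind thoroughly for the full 10–15 minutes. This step matters most, and neither brief kneading nor extra soaking replaces it.
5. Transfer about 3 mg of the wet material to a 3.2 mm sapphire rotor and bring it to about 100 K.
6. Acquire two carbon cross-polarization spectra that differ only in whether the microwaves are on. Take ε = I(on)/I(off) from the anomeric signals at 99–105 ppm. Strong glycerol peaks do not establish that the wall is polarized.
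7. Measure the polarization buildup on those same signals. Aim for a time constant of 3–5 seconds and ε around 30.
8. If the wall responds weakly, particularly with slow buildup or strongly enhanced solvent, grind again. If the solvent is unenhanced too, check the radical and the microwaves.
9. Because you care about native contacts, compare conventional spectra from before and after grinding.
10. Only then set your queue, using the enhancement you measured.

The evidence covers just one fungus, and the grinding time has not been optimized. Treat both the duration and the expected gain as starting points, and let steps 6 and 7 tell you whether they suit yours.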